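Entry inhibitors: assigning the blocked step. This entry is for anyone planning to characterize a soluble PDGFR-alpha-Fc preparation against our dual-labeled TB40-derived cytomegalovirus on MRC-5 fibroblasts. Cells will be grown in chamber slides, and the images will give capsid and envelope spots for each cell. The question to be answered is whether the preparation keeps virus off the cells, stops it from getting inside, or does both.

A quick count on ice could wrongly place the entire block after attachment. The decoy halves the particles fibroblasts retain at 37°C, and the evidence that cold binding is unaffected is sparse.

1. Preincubate one stock for two hours with decoy, buffer or inactive protein. Use one dose and staining procedure, so that the arms are comparable.
2. Bind for 20 and 90 minutes on ice, then wash and fix. The short exposure can reveal slowed binding.
3. Bind two further slides for 20 minutes at 37°C. Wash and fix one immediately, to capture warm attachment.
4. Give the other fresh medium with the same treatment, and fix it 100 minutes later. This allows time for penetration and loss.
5. Count all particles per cell and score the envelope-free fraction separately, since the decoy lowers both.
6. Report any penetration defect, and interpret the counts by when they fall. A deficit only after the chase means detachment or degradation. One on ice at 20 minutes but not 90 means shortening the cold assay. An immediate deficit confined to the warm means reporting impaired attachment and using warm counts from then on.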